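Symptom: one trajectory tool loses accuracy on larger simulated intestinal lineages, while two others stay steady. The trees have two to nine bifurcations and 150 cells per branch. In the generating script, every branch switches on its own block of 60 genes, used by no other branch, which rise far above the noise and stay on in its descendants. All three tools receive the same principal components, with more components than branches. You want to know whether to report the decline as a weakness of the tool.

Likely cause: the tool has trouble with larger trees.

A simulation can be to blame for this symptom when each branch heads in a random direction, as in Splatter's paths mode. Unrelated segments can then land close together, especially in a small embedding, and tools join them by mistake. Your script rules that out. Each branch moves along its own set of genes and keeps its ancestors' changes, so it cannot turn back toward an earlier segment. You have also kept enough components to represent those directions.

Action: score the tools as usual. Use normalized mutual information between true and inferred branches. For pseudotime, take the cells on the longest true trajectory and calculate (C − D)/(C + D), where C counts pairs in the right order and D counts reversed pairs. Plot both scores against bifurcation count, showing the spread across replicate trees.

Report the decline as a limitation of that tool at the settings tested. There is no reason to discard the large trees or rebuild the simulation.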